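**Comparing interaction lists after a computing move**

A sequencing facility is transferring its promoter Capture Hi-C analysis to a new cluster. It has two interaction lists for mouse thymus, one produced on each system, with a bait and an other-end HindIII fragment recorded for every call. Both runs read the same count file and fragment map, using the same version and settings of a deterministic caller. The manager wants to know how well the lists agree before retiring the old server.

The appropriate comparison is an exact join, and the expected agreement is 100%.

More latitude is needed when lists come from different libraries. Each library captures a sparse sample of ligation products, so one loop may peak on different fragments. Exact agreement then lies anywhere from below 10% for ChiCMaxima to around 50% for GOTHiC, and does not rank the callers' accuracy. Analysts therefore choose a tolerance from nearest-call distances, commonly 20 kb, at the cost of resolving single enhancers. The benefit varies among laboratories and should be checked on the replicates concerned.

Here, both runs read one count file. No new sample was drawn, and the caller has no random step, so sampling cannot have moved a peak. Proceed as follows.

1. Confirm by checksum that the counts and fragment map survived the transfer unchanged.
2. Give each call a key made of its bait ID and other-end ID, and check each list for duplicate keys.
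3. Perform a full outer join on that key, so that row order has no effect.
4. Count the shared calls, S, those found only on the old server, A, and those found only on the cluster, B.
5. Report S/(S + A + B), stating that the denominator is all distinct calls. Compare any numerical columns as well, allowing for rounding.
6. Trace every unmatched call through the intermediate files. Look for changed software dependencies, incomplete jobs and floating-point differences at ties or thresholds.

A call displaced by even one fragment deserves investigation in this setting, and accepting nearby matches would conceal the very discrepancy being sought. If A and B are both zero and the values agree, the cluster has reproduced the analysis for this input. Whether the loops recur in another thymus is a separate question that requires another library.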